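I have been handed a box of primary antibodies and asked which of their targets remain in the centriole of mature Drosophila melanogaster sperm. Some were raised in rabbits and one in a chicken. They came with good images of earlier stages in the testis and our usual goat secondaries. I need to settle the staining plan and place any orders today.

I would be scoring dots at the nuclear base, and most goat or donkey IgG secondaries put a dot there unaided. With the supplied reagents, I could call every target positive. The testis images cannot reassure me, since younger centrioles can be free of this background.

What matters most, then, is what my detection reagent is made of. For the rabbit antibodies I will order an alpaca VHH secondary, with chicken IgY as a fallback.

The chicken primary needs thought, because goat anti-chicken would bring IgG straight back. I can label it directly, using carrier-free antibody at 2 mg/mL in 0.1 M bicarbonate, pH 8.3, with a tenfold molar excess of NHS-ester dye for one hour, then desalting. I expect a dimmer signal.

Few IgY or VHH conjugates have been tried here, and direct labeling is an extrapolation. I therefore need blank controls on mature sperm under identical conditions: each secondary alone, matched nonimmune rabbit IgG, and nonimmune IgY matched for concentration and dye load. I will verify hits with fluorescently tagged proteins.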